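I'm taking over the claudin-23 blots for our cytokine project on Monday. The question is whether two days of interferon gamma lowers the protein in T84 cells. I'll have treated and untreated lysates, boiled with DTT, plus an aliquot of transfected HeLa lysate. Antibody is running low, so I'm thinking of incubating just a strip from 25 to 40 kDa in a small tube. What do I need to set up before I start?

The strip has to go. Claudin-23 runs at 32 kDa in transfected HeLa, but the T84 cells' own protein runs near 130 kDa after boiling and reduction, a difference that remains unexplained. I could throw away my signal and then think there was none. I'll spend the antibody on a whole membrane and image all of it. I also need T84 lysates from two different claudin-23 shRNAs and a non-silencing control, harvested at matching maturity. Whichever band both shRNAs reduce is the one I'll measure after interferon treatment.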